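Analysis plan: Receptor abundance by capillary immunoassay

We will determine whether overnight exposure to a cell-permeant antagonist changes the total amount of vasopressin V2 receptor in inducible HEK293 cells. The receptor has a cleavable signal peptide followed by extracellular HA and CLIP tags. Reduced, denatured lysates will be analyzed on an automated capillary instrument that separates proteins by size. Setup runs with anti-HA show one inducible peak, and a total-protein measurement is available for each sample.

Taking the HA peak as the total could misreport improved maturation as receptor loss. Anti-HA can fail to recognize the dominant, N-glycosylated form of a receptor tagged this way, even after denaturation. Capillary detection depends on antibody binding just as a blot does.

The primary readout will therefore use a CLIP-reactive anti-SNAP antiserum, within its linear range. Parental and uninduced lysates will establish which peaks belong to the receptor. A further culture will receive about 6 µM tunicamycin for the whole induction. In the anti-SNAP/CLIP traces, the peak of higher apparent mass that is replaced by a lower one will be designated mature.

Using baseline-subtracted areas, we will calculate total receptor as (mature area + immature area) / total-protein signal, and compare antagonist with vehicle. The mature area divided by the summed areas will be reported separately as a measure of processing.

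The concern rests on sparse evidence from conventional blots and provides no correction factor. We will run identical lysates with each antibody and retain HA measurements only if the peak patterns agree.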